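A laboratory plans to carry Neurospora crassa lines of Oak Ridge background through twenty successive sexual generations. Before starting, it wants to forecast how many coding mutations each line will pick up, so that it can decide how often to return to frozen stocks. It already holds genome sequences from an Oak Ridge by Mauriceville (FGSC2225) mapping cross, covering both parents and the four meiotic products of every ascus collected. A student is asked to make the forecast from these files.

Question 1. Which of the data represent the planned lines?

Only mutations that arose on Oak Ridge DNA do. Most sexual-cycle mutations come from repeat-induced point mutation (RIP), and Mauriceville is a natural rid mutant with little RIP activity. The process acts before nuclei fuse, and the Oak Ridge partner does not rescue it. Expect over a hundred mutations per cycle in a proficient genome and just a few in Mauriceville. Their average understates the proficient total by about half. Inspect rid in each parent, and use a pilot cross for any founder of unknown competence.

Question 2. How is the appropriate rate obtained?

First, compare the four products with their parents, scoring each 2:2 mutation once per ascus and recording rare 3:1 events separately. Trace each mutation to a parent through flanking polymorphisms.

Next, split the genome into duplicates (self-alignments above 65% identity over at least 100 bp), their 400 bp flanks, and everything else. Run simulated mutations through the pipeline, and divide each class's count by the fraction recovered. For each parent, add the corrected counts and divide by the number of asci.

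Finally, verify competence genome by genome. Active RIP puts roughly nine tenths of mutations in duplicates, and roughly nine tenths of those are C-to-T or G-to-A, mostly clustered on one strand. Use the proficient rate without halving it, and state the deficient rate separately. This check matters because evidence on Mauriceville is limited and some activity may remain.

Question 3. How does this become a twenty-generation forecast?

Count the Oak Ridge mutations that actually fall in coding sequence, correct for recovery, divide by the number of asci, and multiply by twenty. Multiplying the total rate by the genome's coding fraction would overshoot about tenfold, because RIP concentrates in gene-poor repeats. Treat the forecast as provisional until several crosses support it, and do not apply it to vegetative transfers.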